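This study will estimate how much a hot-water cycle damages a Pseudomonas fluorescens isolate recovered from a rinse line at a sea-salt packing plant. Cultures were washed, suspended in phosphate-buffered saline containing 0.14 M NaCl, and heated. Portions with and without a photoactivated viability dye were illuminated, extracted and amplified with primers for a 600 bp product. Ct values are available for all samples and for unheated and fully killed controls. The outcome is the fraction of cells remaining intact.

The usual analysis converts the Ct delay caused by propidium monoazide into an intact fraction, and its weakness is that unblocked dead-cell DNA counts as living. That becomes serious with Halobacterium in brine, where salt impairs the dye and the S-layer seemingly hinders entry. Such samples need EDTA in 2 M NaCl with 15% sucrose, plus a long amplicon.

Our cells are ordinary Gram-negative bacteria in 0.14 M NaCl, so neither obstacle applies, and our product is already long. We will analyze the existing data in the standard way.

1. For each pair, we will calculate ΔCt as Ct with dye minus Ct without dye.
2. We will confirm efficient amplification, little shift in unheated controls and strong suppression in killed controls.
3. We will estimate the intact fraction as 2^−(ΔCt − unheated ΔCt), with uncertainty taken from independent cultures.
4. Values indistinguishable from killed controls will be reported as below the detection limit.

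Conclusions will concern membrane integrity, since a dead cell with a sealed membrane still excludes dye.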